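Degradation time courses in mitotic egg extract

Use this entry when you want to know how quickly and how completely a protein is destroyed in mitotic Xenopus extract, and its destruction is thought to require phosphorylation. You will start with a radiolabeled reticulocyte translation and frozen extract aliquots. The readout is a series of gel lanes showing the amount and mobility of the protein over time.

Most people pipette the translation straight into extract. However, the lysate may already have phosphorylated the product, hurrying it toward a hyperphosphorylated state that resists destruction. Evidence is limited to one transcription factor, so check each new substrate.

1. Equilibrate 6 kDa desalting spin columns in 20 mM Tris-HCl, pH 7.5, during translation.
2. Make untreated, plain-bead and alkaline phosphatase-bead portions. Hold the latter two at 37°C for 30 minutes. Plain beads control for heating and adsorption.
3. Desalt every portion to remove free label and beads. Immobilizing the phosphatase keeps it out of the extract.
4. Compare inputs on a gel. Add more phosphatase beads if slower forms remain.
5. Combine 2 µL with 18 µL of one extract at 25°C. Keep lysate content equal, since its kinases remain.
6. Sample for an hour, normalizing all bands together to time zero so that shifts are not scored as loss.
7. Adopt the treatment if it makes degradation more complete. Otherwise, omit it.

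Do not routinely pretreat substrates for fractionated ligase assays, which may lack kinases to restore essential phosphates.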